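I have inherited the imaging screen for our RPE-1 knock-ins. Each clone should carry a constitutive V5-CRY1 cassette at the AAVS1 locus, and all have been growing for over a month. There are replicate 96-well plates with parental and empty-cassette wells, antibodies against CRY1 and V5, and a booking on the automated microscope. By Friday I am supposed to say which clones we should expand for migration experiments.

Ordinarily I would gate on nuclear CRY1 staining above parental, but that gate could remove working clones. The microscope sums endogenous and tagged protein. Sustained CRY1 activity turns down the native gene and depletes the PER proteins that shield CRY1 from degradation. Nuclei could look dimmer than parental despite abundant transcript and stronger repression. Using a defined integration site does nothing to prevent that.

So I will record total intensity without filtering on it. My plan has three steps.

1. I will retain everything with V5 staining above background and verify full-length protein by blot, also blotting doubtful wells.
2. I will measure DBP mRNA in all tag-positive clones, using 2^(−ΔΔCt) and a nonglycolytic reference. The scatter among control replicates will set my cutoff.
3. I will rank by repeatable repression, supported by reduced PER1, PER2 and endogenous CRY1, and raised BMAL1.

The destabilization explanation is unproven, so dimness earns no credit either. For dim clones, I will check total CRY1 mRNA for silencing and see whether V5 could mask the CRY1 antibody's epitope.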